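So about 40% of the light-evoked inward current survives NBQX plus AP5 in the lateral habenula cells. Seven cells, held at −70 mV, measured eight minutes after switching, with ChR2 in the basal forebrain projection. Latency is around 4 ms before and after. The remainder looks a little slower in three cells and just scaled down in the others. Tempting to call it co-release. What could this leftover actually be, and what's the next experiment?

My best bet is incompletely blocked glutamate current. Eight minutes can be short in a slice, and a scaled-down response looks like the same receptors. Unchanged latency fits either explanation.

1. Apply fresh 20 µM NBQX with 50 µM D-AP5 for 20 to 25 minutes, stimulating every 20 to 30 seconds and monitoring series resistance. Check your existing time courses first, because a response still falling at eight minutes points to slow wash-in.
2. If a plateau remains, add 10 µM gabazine. Basal forebrain sends GABAergic input to the lateral habenula, which could explain your three slower cells. Calculate your chloride reversal, allowing for junction potential: with a high-chloride internal, GABA-A current is inward at −70 mV. The remainder should reverse near that calculated value.
3. If it survives gabazine, try 10 µM mecamylamine for nicotinic receptors.
4. If nothing blocks it, use 100 µM cadmium to test whether it requires transmitter release. Direct photocurrent is unlikely with a 4 ms latency.

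You can run the first two steps in the same cell. Even a gabazine-sensitive remainder would not establish co-release, since separate axons could supply each transmitter. Confirm that both components are monosynaptic with 1 µM TTX plus 100 µM 4-AP, then look for shared successes and failures under minimal stimulation, or restrict ChR2 to VGLUT2 neurons.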